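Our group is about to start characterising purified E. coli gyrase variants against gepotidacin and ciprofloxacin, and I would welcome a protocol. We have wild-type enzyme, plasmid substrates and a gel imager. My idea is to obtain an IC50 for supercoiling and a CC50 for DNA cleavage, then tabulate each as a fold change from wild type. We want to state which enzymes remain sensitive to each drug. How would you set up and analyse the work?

Keep those columns, and add one for maximal drug-induced cleavage. With gepotidacin, a resistant E. coli gyrase variant can show no increase in either midpoint although its cleavage maximum is many times lower than wild type. With ciprofloxacin, that variant likewise keeps a low IC50 while cleaving less. Your table would pass it, because CC50 refers to each enzyme's own ceiling and IC50 reports on catalysis.

1. Run every variant beside wild type at the same enzyme concentration. For gepotidacin, workable conditions are 100 nM holoenzyme, 10 nM negatively supercoiled plasmid and 0–25 μM drug for 20 minutes at 37 °C.
2. Give every enzyme a lane without drug, and confirm that each titration reaches saturation.
3. Score nicked plasmid for gepotidacin, which causes only single-stranded breaks. Score linear plasmid for ciprofloxacin, which causes mainly double-stranded breaks.
4. Convert those bands to percentages of input DNA. Leave them on that scale, since setting every curve's top to 100% erases the difference you need to see.
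5. Subtract each enzyme's own no-drug percentage from its saturating percentage. Enter this net plateau next to IC50 and CC50, with the wild-type values for comparison. Don't read a low CC50 from a nearly flat curve as tighter binding, because the fit is too imprecise.
6. If a plateau is low, consider repeating the saturating-drug comparison with the enzymes matched for drug-free catalytic activity. The likely reason for resistance is that fewer cleavage complexes are trapped, but low activity could explain part of the shortfall. A gap that survives matching argues against simply having a poor preparation.

How large a fall makes cells resistant isn't established, so give the actual plateau values and word your conclusions in terms of the enzymes. Flag any clearly raised IC50, and count a collapsed plateau as evidence for resistance even with ordinary midpoints. List as sensitive those enzymes that stay close to wild type in both potency and net cleavage.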